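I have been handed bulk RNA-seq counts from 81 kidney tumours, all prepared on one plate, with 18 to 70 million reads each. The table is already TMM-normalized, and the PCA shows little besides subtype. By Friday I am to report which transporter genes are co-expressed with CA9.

These counts come from libraries of unequal size, and many genes don't grow in proportion. One factor per sample can therefore leave or introduce trends that create or hide correlations, despite my single plate and tidy PCA.

I'll first compute each normalized gene's Spearman correlation with log raw library size. Without dependence, about 95% should lie within ±2/√81, or ±0.22. If many more fall outside, I'll regress each gene's log expression on log library size and correlate the residuals, checking that subtype differences survive. Otherwise, TMM stays.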